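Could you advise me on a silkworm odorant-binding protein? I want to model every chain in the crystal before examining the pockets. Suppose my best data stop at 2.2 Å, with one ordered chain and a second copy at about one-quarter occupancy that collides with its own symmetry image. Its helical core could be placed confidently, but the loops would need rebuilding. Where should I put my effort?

That chain's density will be faint and mixed with its mate's. A temporary, clash-free quadrupled cell might help at your occupancy and resolution. REFMAC5 separates the alternatives by filling unmeasured reflections from the model, adding no experimental information.

Exclude twinning, symmetry errors and superlattice spots, then run a trial. Omit several core residues, mis-set some rotamers, and rebuild in both cells with one free set. Compare recovery, R-free and difference density in the true cell. If the supercell exposes the errors and saves effort, build there and collapse for final refinement. If it conceals them or saves nothing, stay in the measured cell.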